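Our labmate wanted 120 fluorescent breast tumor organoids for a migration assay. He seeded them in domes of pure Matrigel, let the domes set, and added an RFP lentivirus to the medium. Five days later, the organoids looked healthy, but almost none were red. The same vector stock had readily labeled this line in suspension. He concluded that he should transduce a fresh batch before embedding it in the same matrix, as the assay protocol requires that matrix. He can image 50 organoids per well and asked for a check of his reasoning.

The usual approach is to assume that set gel keeps lentivirus out and to label organoids before embedding. Its flaw appears when that assumption is extended to Matrigel mixed 1:1 with 0.5 wt% alginate microgels. That composite largely removes the barrier, so most organoids can be labeled where they sit.

His domes, however, contain only Matrigel. Almost no labeling is the expected outcome, and success in suspension shows that the vector works and the cells are susceptible. His interpretation is sound, and he should continue with the standard procedure.

1. Recover fresh organoids with cold medium or a recovery solution, and wash away residual Matrigel so that it cannot shield the cells.
2. Break them into small fragments as for routine passaging. This exposes more of the cells to vector.
3. Incubate the suspension with the reporter at the dose and exposure time that already worked for this line. Carry a vector-free sample through the same handling to establish background fluorescence.
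4. Wash the cells and allow a few days of recovery for expression to develop. If the assay needs uniform labeling, select with the vector's resistance marker or sort red cells before the final embedding.
5. Mix the labeled material with cold Matrigel, plate it at a consistent depth, and set it at 37 °C before adding medium.
6. Count the fraction of red organoids and the fraction of red cells within them. These are separate measurements, since a positive organoid can be only partly labeled.
7. Divide the required number by the product of imageable organoids per well and his measured positive fraction. If that fraction were 0.6, he would need 120 / (50 × 0.6), or four wells.

He has no reason to replace the vector stock or reformulate the gel. Labeling first solves his problem and keeps the matrix that his assay specifies.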